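Click labelling is meant to join an azide to an alkyne with copper's help. Yet at millimolar concentration, an azidocoumarin dye can attach to an unusually reactive protein cysteine with neither partner present. A supposedly inert control then contains modified protein.

Maleimide dyes are meant to label cysteines. When the cysteine is tied up in a disulfide, long incubation puts dye on amines instead, and the wrongly labelled probe may still respond in assays. In both cases, a group left out of the reaction scheme takes part anyway.

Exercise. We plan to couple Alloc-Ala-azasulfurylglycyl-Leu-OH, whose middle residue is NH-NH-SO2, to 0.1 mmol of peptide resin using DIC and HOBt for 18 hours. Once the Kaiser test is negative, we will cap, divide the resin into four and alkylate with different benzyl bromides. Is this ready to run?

Solution. Not yet, because this scheme also leaves a reactive bystander exposed. Acid activation corresponds to dye treatment, and the sulfonyl-bound hydrazide NH to the overlooked thiol or amines. The outcome is peculiar to these fragments: probably after deprotonation, they can split and attach mainly their first residue. Alloc-Ala would satisfy the Kaiser test while leaving most chains without the intended alkylation site.

That nitrogen needs temporary Fmoc protection. Treat the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. Purify, cleave the ester with 1:1 TFA/dichloromethane, couple and cap. Confirm the intact mass by LC-MS, remove Fmoc with 20% piperidine, and then divide the resin for alkylation.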